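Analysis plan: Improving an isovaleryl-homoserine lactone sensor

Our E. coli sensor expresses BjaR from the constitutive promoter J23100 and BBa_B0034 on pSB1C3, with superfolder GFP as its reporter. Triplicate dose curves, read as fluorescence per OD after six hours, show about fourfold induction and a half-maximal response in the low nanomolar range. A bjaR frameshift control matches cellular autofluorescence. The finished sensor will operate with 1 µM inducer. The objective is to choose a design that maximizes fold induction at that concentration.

We will start by reducing BjaR translation about a hundredfold with BBa_B0033, and further with an inefficient start codon, leaving GFP translation unchanged. Keeping translation strong seems safe, but excess BjaR activates without ligand and can suppress induced output. We therefore expect much less leak and possibly a brighter plateau. The half-maximal concentration should rise, which 1 µM can accommodate. Because gains may vary between constructs, we will titrate both against the parent and select the best induced-to-baseline ratio, requiring a measurable baseline and a half-maximal concentration below roughly 50 nM.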